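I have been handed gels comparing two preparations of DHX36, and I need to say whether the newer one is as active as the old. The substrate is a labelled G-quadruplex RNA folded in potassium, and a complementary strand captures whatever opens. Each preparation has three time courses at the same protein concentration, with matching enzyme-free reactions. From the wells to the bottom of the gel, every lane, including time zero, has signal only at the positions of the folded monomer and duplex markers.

I should use the usual fraction, D/(D + M), where D is the background-corrected duplex signal and M is the folded monomer signal.

That ratio misleads when some of the RNA has assembled into an intermolecular quadruplex. Such an assembly typically runs as a slower band and gives the same duplex when opened, so it can supply product while the monomer stays folded. My lanes contain only monomer and duplex from the start, with nothing above them or in the wells. The monomer is therefore the only source of product, and those two bands already make up the whole lane.

I will calculate the fraction at each time and plot both preparations beside the enzyme-free reactions, which show how much the capture strand achieves unaided. Then I will fit each replicate to a rising exponential, provided that describes the curve, and compare apparent rates and amplitudes. My answer will give the difference between the preparations with its uncertainty across the three repeats.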